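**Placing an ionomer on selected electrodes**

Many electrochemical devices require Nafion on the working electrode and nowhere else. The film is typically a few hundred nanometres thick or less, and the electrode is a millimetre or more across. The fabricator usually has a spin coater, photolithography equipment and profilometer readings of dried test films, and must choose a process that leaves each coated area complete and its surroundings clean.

For liftoff of this material, begin with resist 15–20 µm tall, on the order of a hundred times the final film. The figure seems excessive only because a profilometer sees what remains after drying. Dividing that reading by the dispersion's solids volume fraction estimates the original liquid depth. At 0.3% by volume, every 100 nm of Nafion requires over 30 µm of liquid.

Conventional 1–2 µm resist is thus likely to lie buried until the coating has almost set, and removing it may tear the pads. High walls are thought to surface early enough to partition the fluid.

In practice, openings are formed in a resist such as AZ 4620. One part 5% dispersion is combined with five parts isopropanol, spun for 3–10 seconds at 750–1000 rpm, and cured in a 120 °C convection oven for 20 minutes. A sacrificial sample bearing the smallest features serves to establish stripping conditions and to check pad thickness, rims and yield. Bridging calls first for less polymer.

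These values reflect one laboratory's experience. Thin resist has not been proven to fail, and submillimetre pads require their own verification.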